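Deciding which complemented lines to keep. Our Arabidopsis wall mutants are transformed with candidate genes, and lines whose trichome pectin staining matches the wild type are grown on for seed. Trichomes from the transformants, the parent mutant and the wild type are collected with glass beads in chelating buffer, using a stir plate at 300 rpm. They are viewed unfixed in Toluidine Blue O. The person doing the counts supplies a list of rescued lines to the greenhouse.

Allow about an hour in the dye before judging rescue. After only 5 minutes, most stirred trichomes are still transparent or faint, even in the wild type. A defective line could then match the reference merely because neither has stained yet.

1. Stir every sample at the same speed for the same duration. Rough handling speeds staining, probably by injuring cells, so unequal handling can imitate a wall difference.
2. Before screening, stain the wild type, the parent mutant and a few transformants for 5, 30, 60 and 120 minutes. Choose a single time at which the stained fraction has stopped rising in all of them. The hour rests on qualitative observation and is not an established minimum.
3. Include some vortexed wild-type trichomes. They should mostly turn pink-purple within 5 minutes, which verifies the dye but does not set the time for stirred samples.
4. Add 20 µL of 0.02% (w/v) aqueous dye to 20 µL of rinsed suspension, for a final 0.01%. Close the tube to prevent drying.
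5. Incubate in the dark at room temperature for 60 minutes, or the time chosen in step 2. This step matters most, because it gives slowly staining cells time to reveal their pectin.
6. Mount in aqueous liquid and record whole cells by brightfield as pink-purple, blue-green, mixed or faint/unstained. Speckled pink-purple counts as positive. Ignore attached clumps, which are probably leaf debris.
7. Divide each count by all trichomes examined. Dropping pale cells or reading only broken ends can turn the score into a measure of damage.
8. If many cells stay pale, stain longer before blaming the gene or the chelator. Sucrose gradient purification will not speed uptake.
9. Call rescue only if the parent mutant still differs from the wild type and the transformant resembles the wild type. Confirm with Ruthenium Red, which is not visibly affected by the release method, before discarding plants.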